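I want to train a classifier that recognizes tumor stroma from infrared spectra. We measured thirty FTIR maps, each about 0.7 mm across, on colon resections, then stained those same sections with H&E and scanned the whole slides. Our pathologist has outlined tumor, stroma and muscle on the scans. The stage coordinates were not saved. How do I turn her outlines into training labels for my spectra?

Your labels depend on locating each map correctly. Clustering both images and maximizing mutual information (MI) can pull maps toward glass-rich positions. Even with a separate background class, MI rewards a tissue cluster that consistently lands on glass, so you need to penalize that pairing.

First, label background 0 in both images. Threshold the integrated absorbance of the raw spectra, since scattering correction makes empty pixels look absorbing. In the scan, subtract the glass color in optical density space and mark near-white pixels. Match pixel sizes, then run k-means on the foreground with eight spectral and ten stain clusters.

Choose the position that maximizes restricted mutual information:

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b).

Here MI is in bits and includes background, b is the fraction of pixels that are background in both images, and m is the fraction that are background in exactly one. Use α = 0.25, and drop the last term when b = 0.

Transfer the outlines only once crypts line up, m is small, and the location survives changes in α and cluster counts.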